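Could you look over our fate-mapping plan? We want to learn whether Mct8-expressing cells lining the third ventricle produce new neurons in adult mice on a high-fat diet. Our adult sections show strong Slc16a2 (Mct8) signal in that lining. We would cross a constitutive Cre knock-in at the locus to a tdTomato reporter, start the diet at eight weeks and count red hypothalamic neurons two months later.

Expect nearly everything to be red beforehand. Mct8-Cre spares blastocysts but marks virtually all cells by midgestation, probably through a pulse around implantation. Likewise, BCMA-Cre labels whole mice: its gene, Tnfrsf17, fires briefly at four to eight cells, although only antibody-secreting cells express it in adults. Descendants keep Cre's mark, whereas even direct reporters show only recent expression.

First, review any driver stage by stage, from oocyte until after implantation. Next, switch to CreERT2 induced in adults. Finally, validate it with uninduced controls, and record which cells, including neurons, are red before the diet begins.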